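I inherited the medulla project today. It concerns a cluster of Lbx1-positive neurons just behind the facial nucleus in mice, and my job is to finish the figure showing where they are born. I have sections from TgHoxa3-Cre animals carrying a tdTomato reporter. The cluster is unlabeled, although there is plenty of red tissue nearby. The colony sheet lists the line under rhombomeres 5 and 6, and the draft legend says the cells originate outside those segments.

I can't keep that legend yet. TgHoxa3-Cre reaches r5 and rostral r6 only, so neurons born in caudal r6 would also look blank. I need MafB-Cre, which includes all of r6, and Egr2-Cre, each crossed to my reporter. I'll verify their domains at E11.5, locating the r5/r6 border with Egr2-Cre, then score the cluster. Label from all three means r5, from both broader drivers without Egr2-Cre means rostral r6, and from MafB-Cre alone suggests caudal r6, barring late Cre expression. Only a MafB-Cre negative with verified coverage would justify the legend.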